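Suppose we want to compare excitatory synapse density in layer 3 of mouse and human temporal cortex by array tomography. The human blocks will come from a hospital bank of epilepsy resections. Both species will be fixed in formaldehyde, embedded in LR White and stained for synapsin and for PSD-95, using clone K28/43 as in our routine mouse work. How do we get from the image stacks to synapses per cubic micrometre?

Begin with how a punctum arises. A section cuts through a postsynaptic density, antibody binds the exposed PSD-95, and a fluorescent secondary makes a spot. Roughly, then,

observed count = p × D × V + B,

where D is the true synapse density, V is the volume imaged, p is the fraction of synapses detected, and B is the number of spurious spots.

Since p and D enter as a product, a count cannot distinguish poor labeling from few synapses. That matters in autopsy cortex, where K28/43 gives no specific signal for reasons unknown, and p collapses. In osmium-treated mouse cortex, the same clone labels densely and nonspecifically, inflating B. Such material calls for comparison with known-good tissue and an independent antibody, followed by a screen of sibling clones if yours alone fails.

These human blocks, however, are surgical. K28/43 labels synapses well in both surgical and mouse cortex prepared with formaldehyde and LR White. What remains is to keep B small and measure V, which gives the ordinary procedure.

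1. Cut serial 70 nm sections, stain both species together, and image and align the series.
2. Mask nuclei and autofluorescent lipofuscin, since their signal contributes only to B.
3. Link PSD-95 spots through neighboring sections so that each object is counted once. Real puncta usually span at least two sections.
4. Retain the objects lying beside synapsin, because a synapse has a presynaptic side. Call their number N.
5. Calculate V as the sum of the unmasked section areas, in square micrometres, multiplied by 0.07 µm.
6. Report N/V for each mouse and patient as the density of detected excitatory synapses.

Nothing in this preparation calls for a replacement antibody. Use K28/43 for both species and count as planned.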